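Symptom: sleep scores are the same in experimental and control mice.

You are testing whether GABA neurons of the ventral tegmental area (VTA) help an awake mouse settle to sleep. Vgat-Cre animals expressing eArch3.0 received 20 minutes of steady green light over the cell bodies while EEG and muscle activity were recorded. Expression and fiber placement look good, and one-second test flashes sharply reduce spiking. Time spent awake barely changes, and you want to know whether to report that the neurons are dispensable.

The inhibition was verified for one second, but the experiment needs it for twenty minutes. In these cells, the effect of eArch3.0 can wear off within the first minute of continuous light, for reasons that remain unknown. Neither large photocurrents in other preparations nor a crisp response to flashes guarantees persistence. Your neurons may have been firing almost normally for most of the session.

The remedy is to repeat the experiment with eNpHR3.0, which can stay effective for 30 minutes. The evidence behind this advice is slim and laboratories disagree, so treat steps 4 and 5 as essential.

1. Inject new mice bilaterally in the VTA with Cre-dependent AAV5-eNpHR3.0, about 0.5 µL per site. Allow four weeks or more.

2. Use about 10 mW of uninterrupted 532 or 561 nm light through 200 µm, 0.22 NA fibers, with equal power and duration in fluorophore-only animals. If you reduce power to limit heating, recheck persistence.

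3. Fit pilot mice with optrodes and apply one-second pulses separated by ten seconds. Count a unit as responsive if its drop exceeds 95% of the differences from shuffled light-on and light-off bins.

4. Illuminate for the whole twenty minutes. Calculate remaining activity as 100 × light-on firing / light-off firing, comparing like states, such as quiet waking with quiet waking. Bin by seconds during minute one and by minutes afterward, because an overall mean conceals fading.

5. Run one-sample tests against 100% for every bin, with Bonferroni correction, and confirm that the final bins are about as low as the first. A climb toward 100% indicates escape. The same recording in your Arch mice can show whether this affected the original experiment.

6. If you score sleep after the light ends, record firing then too, since chloride loading and rebound are possible.

Describe a successful outcome as sustained suppression, without assuming complete silence. Longer sessions, terminals and other cell types each need separate validation.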